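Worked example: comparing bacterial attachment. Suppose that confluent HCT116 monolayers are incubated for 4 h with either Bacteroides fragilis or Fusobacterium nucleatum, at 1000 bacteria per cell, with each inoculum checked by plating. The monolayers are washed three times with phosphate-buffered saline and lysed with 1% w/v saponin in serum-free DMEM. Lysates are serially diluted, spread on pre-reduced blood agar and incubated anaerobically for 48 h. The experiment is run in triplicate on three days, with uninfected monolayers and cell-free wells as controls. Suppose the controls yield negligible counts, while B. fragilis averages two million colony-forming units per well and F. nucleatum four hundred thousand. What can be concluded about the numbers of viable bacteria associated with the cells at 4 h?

The counts suggest that about five times as many viable B. fragilis as F. nucleatum were associated with the monolayers at 4 h. The inocula were checked, the uninfected wells exclude appreciable contamination, and the cell-free wells show that sticking to plastic contributes little.

One might wonder whether a detergent strong enough to open the tumour cells also kills the bacteria. Equal losses would lower both counts and leave the ratio intact. To create the whole difference, saponin would have to kill about 80% of the F. nucleatum while sparing B. fragilis. Its mechanism makes that unlikely. Saponin opens mammalian membranes by binding cholesterol, whereas these bacteria do not build their membranes around sterols, and both have a Gram-negative outer membrane as a further barrier. That selectivity is why saponin at around 1% is routinely used to release live bacteria from host cells. The exposure is also short, and serial dilution removes most of the detergent before the colonies grow.

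The straightforward reading therefore holds. Under these conditions, about two million colony-forming units of B. fragilis and four hundred thousand of F. nucleatum per well were associated with the cells. With no step to kill extracellular bacteria, these totals include both attached and internalised organisms, and they are roughly fivefold higher for this B. fragilis strain.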